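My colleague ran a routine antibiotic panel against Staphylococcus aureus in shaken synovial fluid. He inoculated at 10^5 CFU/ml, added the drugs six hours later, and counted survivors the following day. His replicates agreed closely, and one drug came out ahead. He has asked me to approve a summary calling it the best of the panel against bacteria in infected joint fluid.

That summary would extend a result from one aggregate size to all of them. Six hours usually gives aggregates of 5–30 µm, whereas visible clumps take about nine. Joints can hold either, and the ranking might change between them. He should image an undosed culture over time, because other labs' timings are inconsistent and may not transfer. He should then repeat the panel twice, dosing once when most cells sit in 5–30 µm aggregates with no visible clumps, and once when clumps can be seen. Until then, his claim should stay narrow.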